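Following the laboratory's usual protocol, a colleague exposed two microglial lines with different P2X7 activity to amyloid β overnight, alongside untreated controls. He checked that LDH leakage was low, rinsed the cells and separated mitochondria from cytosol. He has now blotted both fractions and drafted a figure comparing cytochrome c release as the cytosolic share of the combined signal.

That figure could understate the difference or put the lines in the wrong order. Microglia appear to shed released cytochrome c in microvesicles, loading more when P2X7 is active. Exported protein disappears from both parts of his ratio and lowers it. Low LDH offers no reassurance, since intact cells shed vesicles.

His mitochondrial samples allow a better comparison. He should divide their cytochrome c by a treatment-insensitive marker, such as COX IV, to get m, then calculate L = 100 × (1 − m_treated/m_untreated) within each line. The figure should show the difference in L, with a confidence interval across independent experiments. For now, this represents net depletion, because degradation or reduced synthesis could contribute.

Support for export is still narrow, so his repeats should test it. He should save every well's medium, recover floating cells at 800 × g, and pellet vesicles at 10,000 × g. Blotting all three fractions at known cell equivalents will show whether the lost cytochrome c is recovered. Total vesicle protein cannot substitute, because similar amounts of vesicles can carry very different cargo.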